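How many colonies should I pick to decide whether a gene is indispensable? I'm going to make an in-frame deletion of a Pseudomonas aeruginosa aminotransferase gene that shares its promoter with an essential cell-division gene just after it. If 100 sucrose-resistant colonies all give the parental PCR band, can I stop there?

A screen without mutants counts against your particular allele, and the gene may still be dispensable. In P. aeruginosa, lbcA, also ahead of essential genes, resists in-frame deletion but tolerates a co-oriented gentamicin cassette. That's one locus, known from lab practice without formal counts, but plan for yours behaving likewise.

Split your 100 PCRs evenly between the deletion and a co-oriented aacC1 replacement, both resolved without gentamicin. Use any in-frame mutant after checking downstream expression. If there are none, try keeping the cassette, and complement with only the aminotransferase gene before interpreting phenotypes.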